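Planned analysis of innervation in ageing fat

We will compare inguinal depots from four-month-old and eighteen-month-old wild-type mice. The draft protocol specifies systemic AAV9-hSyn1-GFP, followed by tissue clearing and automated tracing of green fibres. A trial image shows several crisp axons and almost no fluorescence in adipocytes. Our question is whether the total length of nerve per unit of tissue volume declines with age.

A quick tracing of these images would mistake a small, biased subset for the whole nerve supply. In this tissue, hSyn1 can lose the tyrosine hydroxylase (TH) and CGRP populations along with the background, so even substantial age-related loss might go undetected. Neither the presence of native synapsin nor anti-GFP staining overcomes this.

The protocol is therefore amended as follows.

1. Mice will receive 1e12 vector genomes of AAV9-EF1α-GFP retro-orbitally, four weeks before collection. EF1α labels both populations while lighting up fewer non-neuronal cells than CAG.
2. Pilot tissue from both ages will be co-stained for GFP, TH and CGRP, alongside saline controls. The evidence for this promoter choice is limited and not consistent across laboratories, so we will measure the labelled fraction of each class in bundles, beside vessels and in parenchyma.
3. If either class is absent, we will revisit the promoter or capsid before continuing.
4. Tracing will exclude segments obscured by labelled cells. We will compare length density per mouse and verify any age difference in the immunostained channels, because reduced transduction could mimic nerve loss.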